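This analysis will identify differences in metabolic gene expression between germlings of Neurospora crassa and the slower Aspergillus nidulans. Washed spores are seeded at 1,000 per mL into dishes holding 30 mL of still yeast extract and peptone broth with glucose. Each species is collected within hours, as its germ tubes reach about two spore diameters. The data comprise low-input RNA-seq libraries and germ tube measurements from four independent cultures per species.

Samples will be matched by germ tube length, as collected. Staging by residual amino acids becomes necessary when mats accumulate enough biomass to drain a fixed volume of broth, since continued growth then conceals the shortage. Here, sparse, newly germinated spores amount to micrograms of biomass in broth containing many milligrams of amino acids, so the medium remains essentially fresh. No spent broth screening is needed. We will normalize counts for one-to-one orthologs, test the species effect with cultures as replicates, and report differences at a 5% false discovery rate.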